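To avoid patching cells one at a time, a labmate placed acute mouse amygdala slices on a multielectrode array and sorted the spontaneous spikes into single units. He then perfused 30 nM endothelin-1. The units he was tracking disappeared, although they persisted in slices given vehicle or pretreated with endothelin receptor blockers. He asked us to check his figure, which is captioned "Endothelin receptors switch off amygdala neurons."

That caption would credit neuronal receptors with something blood vessels may have caused. From 1 nM upward, endothelin-1 constricts slice vessels, which can shift neurons relative to the electrodes. Neither control excludes this, since vehicle causes no constriction and the blockers also protect vessels. He should repeat with fresh slices at 200 pM or less, filming a large vessel and lowering the dose if anything narrows or moves. That limit comes from scant patch-clamp evidence and needs confirming on his array. Only firing changes in stationary tissue should be interpreted.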